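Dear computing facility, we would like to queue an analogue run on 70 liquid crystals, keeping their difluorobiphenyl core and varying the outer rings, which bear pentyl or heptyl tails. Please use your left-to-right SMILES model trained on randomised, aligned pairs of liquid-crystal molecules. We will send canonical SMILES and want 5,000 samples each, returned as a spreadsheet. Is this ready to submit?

Dear colleagues, people usually ask whether the model knows chemistry beyond drugs, but this one was trained on your class of materials.

My hesitation is that a sorting convention will decide which end of each molecule the model meets first. When the examples used in training commonly share their first stretch, a sequential generator probably learns to carry that stretch over and experiment on the rest.

Your strings will often begin at the tip of a tail and pass through an outer ring. We could end up conserving those while changing the difluorobiphenyl, and your spreadsheet would suggest fewer options around that core than the model can offer. I am extrapolating from slender evidence on ligands, so a pilot is warranted.

Please prepare a second file with the shared core written first. Shuffle each molecule's atom numbering repeatedly, export non-canonical SMILES, and check the output order against a substructure match for the core. Choose one string that opens with it or, if branches always intervene, completes it soonest. We will run both versions of about five compounds at temperature 1.2 and your full sample count. If the reordered inputs retain the core more often and recover more of your other known scaffolds, we will use them for all seventy.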